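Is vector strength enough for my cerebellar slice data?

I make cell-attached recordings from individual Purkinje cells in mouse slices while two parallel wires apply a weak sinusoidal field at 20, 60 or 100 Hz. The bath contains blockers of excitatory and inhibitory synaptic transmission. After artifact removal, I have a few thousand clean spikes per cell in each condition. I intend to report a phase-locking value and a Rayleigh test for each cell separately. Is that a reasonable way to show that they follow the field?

Yes, the standard analysis suits this preparation.

Vector strength becomes misleading when a neuron fires at two phases half a cycle apart, so that the vectors cancel. That is a concern downstream of folded cerebellar cortex, for example in the thalamus, where signals from oppositely oriented Purkinje cells probably converge. You have blocked synaptic transmission, so there is no such convergence. Each cell responds to its own polarization, and a weak field favors firing during just one part of the cycle.

Go ahead and convert the N spike times to stimulus phases θ, then compute PLV = |mean(exp(iθ))| per cell and frequency. For independent spikes, the Rayleigh test reaches the 1% level at about 2.1/√N. Allow for your three frequencies. Purkinje cells in slices often fire regularly or in bursts, so check that chance level by rescoring the same trains with cycle lengths unrelated to the stimulus or its harmonics.

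Report the PLV, preferred phase and spike count with the usual histograms. You can read a low value here as weak locking.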